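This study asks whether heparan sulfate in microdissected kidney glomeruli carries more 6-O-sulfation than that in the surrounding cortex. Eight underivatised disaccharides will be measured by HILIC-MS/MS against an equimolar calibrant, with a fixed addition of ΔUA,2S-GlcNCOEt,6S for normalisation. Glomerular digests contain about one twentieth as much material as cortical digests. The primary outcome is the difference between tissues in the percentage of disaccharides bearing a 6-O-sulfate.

A direct comparison could make glomeruli look more 6-O-sulfated simply because those samples are smaller. The internal standard can add constant background to its close analogue, ΔUA,2S-GlcNAc,6S, which counts towards our outcome. That analyte's floor may be around tenfold above the others, even the fragile trisulfated species. This magnitude is poorly established and will be checked locally.

Each batch will begin with solvent and replicate spike-only blanks, read in every analyte channel. Background that grows across three spike concentrations will be attributed to the internal standard. Samples and calibrants will share the lowest concentration that integrates precisely.

We will define R as summed fragment area divided by internal standard area and, using a calibrant well above background, calculate semi-quantitative values:

Amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

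Signals indistinguishable from spiked blanks will be reported as not detected. We will also recalculate the outcome with ΔUA,2S-GlcNAc,6S omitted from both tissues.

Finally, cortical digest will be diluted to glomerular levels at constant spike. Any enrichment that dilution alone reproduces will not be interpreted as biological.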